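How can a dependable reagent mislead you? In DNA footprinting, chemicals meant to cut at guanine and adenine also cut at a thymine substitute, aminoallyl-dU. Nobody knows why, but the extra bands throw off the numbering of the sequence.

Likewise, digesting transfer RNA for mass spectrometry turns some heavily modified uridines partly into a heavier product, probably during cleavage of stubborn fragments. Count only the expected form and you undercount. The shared pattern is that routine treatment does something extra to an unusual molecule.

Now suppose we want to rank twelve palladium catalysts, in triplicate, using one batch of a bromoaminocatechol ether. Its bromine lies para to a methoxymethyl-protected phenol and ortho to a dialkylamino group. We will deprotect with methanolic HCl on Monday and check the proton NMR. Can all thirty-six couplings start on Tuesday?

Our unusual molecule is that very electron-rich bromide, and our routine treatment is acid. HCl can remove its bromine or put chlorine there, probably through reversible bromination. The first product cannot couple and the second is usually sluggish, so catalysts would look poorer than they are. Every replicate would inherit the error, and the chloride's identical splitting pattern could slip past NMR.

So spend Monday making HBr instead, matching acid to halogen. Slowly add about 4 equivalents of acetyl bromide to the substrate in dry methanol at −60 °C. Allow 30 minutes cold and about 12 hours at room temperature, then evaporate to the hydrobromide. Schedule the couplings only after LC-MS has checked for both side products and halide analysis has told you how much acid your base must neutralise.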